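Crystal violet staining is supposed to tell you how much biofilm has formed. You dissolve the bound dye in ethanol and read the colour. But treated films can hold back more dye than controls, so a real increase in staining stays behind in the vial.

Geneticists, meanwhile, tidy their data by keeping only sites read successfully in nearly every genome. Variable sites fail most often, so diversity comes out too low. In each case, the chance of being recovered depends on the very thing under study.

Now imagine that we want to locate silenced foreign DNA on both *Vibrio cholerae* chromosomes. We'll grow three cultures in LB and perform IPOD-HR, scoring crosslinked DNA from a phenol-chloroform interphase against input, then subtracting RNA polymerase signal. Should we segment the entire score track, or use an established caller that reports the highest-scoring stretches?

Our interphase is the ethanol, or the filtered set of sites. Complexes that it collects poorly will score low, and we'd underestimate the silencer's territory. We need no second extraction, however, because the input shows us what is missing.

No analogy tells you which complexes those are. It is a fact about *V. cholerae* that AT-rich acquired regions overlapping H-NS binding often form long troughs, probably because they partition elsewhere. The high-scoring domains are GC-richer and enriched for metabolic genes.

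So use the entire track. Call positive stretches of at least 1,024 bp, starting at the 90th percentile. Then flip the sign, recompute the threshold and call a separate negative class. Finally, make sure that each trough exists before polymerase subtraction, since subtracting can manufacture one at a heavily transcribed gene.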